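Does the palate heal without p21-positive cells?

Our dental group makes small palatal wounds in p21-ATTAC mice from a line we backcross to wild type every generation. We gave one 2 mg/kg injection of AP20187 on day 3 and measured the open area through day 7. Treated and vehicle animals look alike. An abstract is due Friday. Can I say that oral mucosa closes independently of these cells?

Best answer: That claim would treat cells as unnecessary when you may never have removed them, or removed them after their job was done.

Backcrossing produces only heterozygous carriers. In skin, your dose can be effective with two transgene copies and ineffective with one, probably for lack of caspase. Skin also translates stockpiled p21 mRNA from around 90 minutes after injury, so ablation on day 3 can miss the period that matters.

Call the result inconclusive for now. Intercross your carriers and use an assay that distinguishes the inserted from the empty locus to find the homozygotes, about one pup in four. Give them vehicle or the same dose just before wounding, with drug-treated wild types and heterozygotes alongside. Compare open area, relative to its starting size, on days 1–3.

Even in skin, reports conflict and the dosage evidence is slim. The palate may differ, so stain for p21 protein at 24 hours, counting epithelium and connective tissue separately, and retain a day 3 dosing group of homozygotes to check the window.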